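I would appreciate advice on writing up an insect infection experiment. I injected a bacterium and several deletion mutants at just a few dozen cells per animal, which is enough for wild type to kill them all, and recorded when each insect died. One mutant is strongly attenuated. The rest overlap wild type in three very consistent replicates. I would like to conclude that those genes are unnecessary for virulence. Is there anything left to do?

Retest those mutants just below the dose at which wild type kills everything. A few dozen cells sounds low, but a slightly weakened strain may still overwhelm the host. Neither consistent replicates nor your strongly attenuated mutant excludes this, and a mere threefold reduction can change the verdict.

Find the dose by making successive threefold dilutions of wild type, aiming for 90–95% mortality. Experience with this target is limited, so confirm it in your system, and run every strain at a threefold higher dose as well. Use over 50 insects per group. Calculate exp(−m), where m is the mean number of cells injected, to see whether empty injections could account for the survivors.

Verify matching doses on plates, since a small shortfall here imitates attenuation. Keep counting well past your present endpoint. At each dose, apply a log-rank test against wild type injected alongside, and give both timing and final survival. Repeat independently, ideally with complemented strains.

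Until then, your manuscript can say only that no difference was detected at the dose tested.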